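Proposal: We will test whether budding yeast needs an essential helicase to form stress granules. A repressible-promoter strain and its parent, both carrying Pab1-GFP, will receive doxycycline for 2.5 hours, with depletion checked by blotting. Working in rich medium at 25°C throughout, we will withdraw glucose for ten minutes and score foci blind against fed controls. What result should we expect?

Review: The reference strain undergoes a lengthy pretreatment too. Whenever preparation weakens the response being measured, the baseline sinks and a true defect becomes hard to see. That is a hazard with temperature-sensitive alleles, because an hour at 37°C can itself inhibit these granules, even in wild type.

That inhibition requires heating, however, and these cultures never leave 25°C. Doxycycline for this long is compatible with granule formation.

Expect clear induction of foci in the parent, and less in the depleted strain if the helicase is required. Run the depletion and the ten-minute starvation as proposed, and compare the strains directly.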